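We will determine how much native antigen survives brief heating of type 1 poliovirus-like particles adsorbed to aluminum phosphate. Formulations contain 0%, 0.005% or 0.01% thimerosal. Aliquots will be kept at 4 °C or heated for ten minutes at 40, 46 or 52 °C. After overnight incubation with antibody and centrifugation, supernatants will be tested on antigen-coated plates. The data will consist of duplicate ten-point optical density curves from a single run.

Each thimerosal level will have its own unheated, otherwise identical control. Preservative carried onto the plate can suppress maximum optical density and modify the slope, so borrowing parameters from the 0% arm could mask heat damage.

Controls will receive independent four-parameter logistic fits. Heated aliquots, diluted in the same way, will be fitted with their own control's plateaus and slope held constant. The endpoint is 100 × control EC50/heated EC50, with EC50 denoting the half-response concentration. Curves departing from their control's shape will be flagged for investigation before any percentage is reported.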